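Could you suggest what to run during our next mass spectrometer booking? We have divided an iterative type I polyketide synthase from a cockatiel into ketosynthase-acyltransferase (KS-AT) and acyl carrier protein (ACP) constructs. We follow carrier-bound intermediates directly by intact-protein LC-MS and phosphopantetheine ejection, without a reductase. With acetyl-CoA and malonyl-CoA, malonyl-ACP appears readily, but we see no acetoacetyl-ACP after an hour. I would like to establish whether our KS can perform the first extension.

The usual response is to recut the ACP boundaries and vary time, temperature and substrate, but every such trial still depends on a detached carrier. An excised ACP can load well and yield nothing with an active KS, whichever detector you use.

Put *E. coli* holo-ACP, which naturally works untethered, into this booking. The evidence for that substitution is limited, so run both carriers side by side.

Match their holo concentrations at 100 µM. Incubate each with 5 µM KS-AT and 50 µM each of acetyl-CoA and malonyl-CoA for three hours at room temperature, at pH 7.5. Confirm KS acetylation and carrier malonylation, with a no-AT control for transfer. If necessary, preload acetyl and malonyl groups onto apo-ACP with Sfp. Desalt and look for acetoacetyl-ACP, using the ejected ions because it is only 2 Da lighter than malonyl-ACP. Cerulenin and a KS cysteine-to-alanine mutation should each suppress it.

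Product on the bacterial carrier alone establishes a competent KS and implicates your excised ACP. Two blanks are inconclusive, so then question the KS fragment and test the intact synthase.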